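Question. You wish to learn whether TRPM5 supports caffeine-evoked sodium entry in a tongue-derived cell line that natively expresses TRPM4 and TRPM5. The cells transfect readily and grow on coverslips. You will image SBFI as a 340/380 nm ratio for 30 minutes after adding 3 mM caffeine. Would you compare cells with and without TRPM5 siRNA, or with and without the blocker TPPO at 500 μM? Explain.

Model answer. Uneven dye loading is the obvious concern, but taking a ratio largely cancels it.

The weightier issue is the use of a concentrated inhibitor among related proteins that serve one outcome. Relatives often share susceptibility, so the result may describe several of them at once. Sea urchin embryos illustrate this: a little Smad6 selectively inhibits the patterning signal BMP, while slightly more also suppresses the response to Nodal, probably because their machinery is similar.

TRPM5 is the intended target here, like BMP, and other sodium pathways are the possible bystanders. If TPPO increased their contribution, real inhibition would be masked and TRPM5 wrongly excluded.

There is specific reason to suspect this. In HGT-1 gastric cells, 500 μM TPPO alone mimics the rise from 3 mM caffeine and roughly doubles it when combined, by an unproven mechanism, although knockdown removes most of caffeine's effect. Nicotine shifts the baseline there as well, and 9-phenanthrol overlaps SBFI's spectrum.

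Tongue cells may differ, but siRNA is the safer primary test. Confirm silencing by qPCR, include mock and non-targeting groups, and give each vehicle and caffeine in at least four independent experiments. A reproducibly smaller response supports involvement. Before adding TPPO as supporting evidence, titrate it alone, and omit it if no blocking dose leaves the baseline steady.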